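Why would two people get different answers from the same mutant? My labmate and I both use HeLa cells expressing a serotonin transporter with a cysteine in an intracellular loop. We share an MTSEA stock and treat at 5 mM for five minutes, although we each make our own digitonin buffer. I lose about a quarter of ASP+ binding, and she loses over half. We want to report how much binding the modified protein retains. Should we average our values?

Results like these arise when a membrane is only partly permeabilized. MTSEA modifies the cysteines it reaches, while the other transporters go on binding normally. Its own permeability is not enough to guarantee access, even at 5 mM, so a modest difference in digitonin can change the apparent effect considerably. Averaging would hide this, and the modified protein might retain no binding at all.

Make one digitonin stock and set up a grid together. Vary detergent along one axis, starting at zero and going beyond 25 μg/mL, and vary MTSEA from 1 μM to 5 mM along the other. Give every detergent level a well without MTSEA to define full binding. Treat for five minutes, rinse, and quantify ASP+ at the cell outline, subtracting the fluoxetine background.

Both of you should then use the first detergent level at which inhibition reaches its maximum, as long as control outlines remain clearly labeled. If binding now disappears with MTSEA, your earlier remainders were unmodified protein. A remainder that resists increases in both chemicals may be real residual activity.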